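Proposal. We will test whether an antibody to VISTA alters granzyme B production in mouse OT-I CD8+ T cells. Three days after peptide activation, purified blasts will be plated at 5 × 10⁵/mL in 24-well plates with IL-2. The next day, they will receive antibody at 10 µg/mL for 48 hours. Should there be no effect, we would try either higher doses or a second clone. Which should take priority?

Review. Both fallbacks vary the reagent while repeating the same preparation of the cells. If a shared preparatory step removes what the reagent acts on, every variation fails, and the repeated failures look like mounting evidence against the hypothesis.

The shared step here is a day at 5 × 10⁵/mL. Neither more antibody nor another clone can engage a protein that has left the surface. You would risk reporting that VISTA does not regulate these cells, and a late stain would seem to supply the explanation that activation downregulates it.

Yet activated mouse CD8+ cells can express VISTA for over two weeks. What removes it within 24 hours is reseeding below about 3 × 10⁶/mL, whereas dense cultures are still positive at 72 hours. This dependence has no known mechanism, and the figure rests on a single laboratory's work, so calibrate it before buying more antibody, and ideally before the first experiment.

Plate blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL in 96-well plates, and stain at plating, 24 hours and 72 hours. Then test your original clone and dose at the lowest density that maintains staining and viability. Confirm expression in untreated companion wells, because the treatment antibody may block the stain.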